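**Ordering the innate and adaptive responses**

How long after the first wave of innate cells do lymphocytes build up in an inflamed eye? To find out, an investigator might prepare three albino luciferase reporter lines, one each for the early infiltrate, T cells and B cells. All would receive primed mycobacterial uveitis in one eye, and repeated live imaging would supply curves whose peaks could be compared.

Choose LysM-Cre for the first wave. Its contrast is modest and peaks at roughly day 2. Although that wave consists largely of neutrophils, the neutrophil driver S100A8-Cre provides no consistent acute contrast from which to time the delay. Lineage matching does work for the lymphocytes, with Lck-Cre for T cells and Cd19-Cre for B cells.

Normalize both eyes to head fur flux, subtract the uninjected eye's value, and plot the result alongside baseline and primed PBS shams. Compare peak times, treating the LysM-Cre curve as a relative measure of myeloid cells generally.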